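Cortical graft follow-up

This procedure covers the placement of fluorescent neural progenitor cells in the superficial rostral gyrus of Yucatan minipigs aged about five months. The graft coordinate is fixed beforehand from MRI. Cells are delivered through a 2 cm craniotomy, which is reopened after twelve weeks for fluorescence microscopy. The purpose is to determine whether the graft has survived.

1. Shift the craniotomy laterally so that the graft coordinate falls in its medial half. The growing skull remodels over lateral cortex within a few months, and a centered target is not assured of staying exposed.

2. Confirm clearance from the sagittal sinus, its veins and the rim, because the site must be safe to inject and reachable by the objective.

3. Tuck a clear silicone disk 5–10 mm under the dura, glue it to the dura and inject through it. This keeps adhesions from tearing the cortex later.

4. Photograph the vessels and measure the graft's distance from the rim. Vessels stay with the cortex when the bone changes.

5. Fit a separate polypropylene ring to limit ingrowth, and close the skin to protect against rubbing.

6. If the graft is missing at follow-up, trace its vessels, remove lateral bone, refix the disk and image again. Covered cells could otherwise be scored as dead.

7. Repeat the rim measurement. Support for the offset is only qualitative, so confirm its direction, especially when changing breed, age or location.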